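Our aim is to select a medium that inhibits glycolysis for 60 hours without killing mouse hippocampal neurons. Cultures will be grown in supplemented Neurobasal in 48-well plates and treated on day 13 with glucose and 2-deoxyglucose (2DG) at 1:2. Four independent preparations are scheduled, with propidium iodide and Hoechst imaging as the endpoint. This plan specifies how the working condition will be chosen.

The main variable will be absolute concentration. We will test glucose/2DG at 10/20, 5/10, 2/4 and 1/2 mM without pooling them, because a shared ratio does not imply shared toxicity. We expect the most dilute mixture to kill the most cells, possibly because too little glucose flux remains.

Each mixture will have a control containing identical glucose, with mannitol substituted for 2DG. All four glucose concentrations will also be tested alone. Survival in those wells will not qualify a mixture, since adding inhibitor can make a tolerated supply insufficient.

For each preparation, we will calculate the fraction of Hoechst-positive nuclei that are propidium iodide-positive at 60 hours and subtract the matched control value. We will report mean differences with confidence intervals and assume no threshold, as prior evidence is limited.

We will advance a mixture without excess death, provisionally 10/20 mM. If none qualifies, we will increase glucose. Final acceptance requires control-level survival at 84 hours and a reduced NADH/NAD+ ratio after about two hours in that exact medium.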